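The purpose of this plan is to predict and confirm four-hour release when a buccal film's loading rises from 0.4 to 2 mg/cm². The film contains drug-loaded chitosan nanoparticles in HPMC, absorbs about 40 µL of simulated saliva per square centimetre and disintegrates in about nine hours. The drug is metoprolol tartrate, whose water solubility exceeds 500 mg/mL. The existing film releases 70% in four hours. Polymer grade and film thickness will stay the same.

Higher loading can reduce released mass when amorphous, poorly soluble drug supersaturates a persistent gel and apparently precipitates there. This drug is very soluble. The entire higher payload in the absorbed fluid would give 2 mg ÷ 0.040 mL, or 50 mg/mL, far below saturation. The usual analysis for diffusion of dissolved drug therefore applies.

1. We will predict an approximately unchanged fraction released, because diffusive flux scales with dissolved concentration. The four-hour estimate is 0.70 × 2, or 1.4 mg/cm².

2. We will measure weight, thickness and drug content on ten pieces per loading, and use measured payload in all calculations.

3. We will test six pieces per loading, each 2 cm², in 50 mL of stirred simulated saliva at 37 °C. At 15, 30, 60, 120, 180 and 240 minutes, we will withdraw 1 mL and replace it with fresh medium.

4. We will set the assay range from payload × area × fraction released ÷ volume. Expected final concentrations are about 11 and 56 µg/mL, so standards will span 1 to 80 µg/mL.

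5. We will calculate cumulative mass as current concentration × vessel volume, plus the mass removed in earlier samples. Results will be plotted as percentage and as mass per area.

6. We will fit fraction released = k√t up to about 60% release and inspect the residuals, since swelling can cause departures from this form.

7. We will compare k and four-hour percentage between loadings, reporting differences with 95% confidence intervals. The prediction will be accepted if the interval for the four-hour difference lies within ten percentage points of zero.

If that criterion is met, patch area will be set as required dose divided by measured release per area, and development will continue in HPMC.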